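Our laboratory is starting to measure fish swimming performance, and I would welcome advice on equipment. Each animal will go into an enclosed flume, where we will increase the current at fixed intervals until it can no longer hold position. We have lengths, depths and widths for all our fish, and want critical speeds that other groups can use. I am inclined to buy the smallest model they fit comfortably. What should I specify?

A quick result from a snug flume would make your fish look weaker than they are. When the body covers just under the traditional 10% of the flow area, speeds may be close to a quarter below those at 2%. A comfortable fit is no protection, because water still speeds up around the animal and its stroke still changes. Expect the usual mathematical correction to close only about a fifth of that gap.

Work out your largest animal's cross-section as A = π × depth × width / 4. Ask for a square section with side √(A/0.02), rounded up, since others will rely on your absolute values. Accept nothing narrower than √(A/0.05), and require four or more body lengths from screen to screen.

Support for these numbers is limited to young fish of a single species, with 5% chosen out of caution. If you buy a compact model, benchmark it against one near 2%, using equal-sized fish, a calibration for each, and common steps and stopping rules. Two cramped flumes can agree while both underestimate.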